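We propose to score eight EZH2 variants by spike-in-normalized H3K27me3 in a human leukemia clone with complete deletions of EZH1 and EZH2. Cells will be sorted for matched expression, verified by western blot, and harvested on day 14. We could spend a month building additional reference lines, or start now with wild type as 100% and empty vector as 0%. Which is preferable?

**Review.** Unequal expression is the obvious objection, but the sorting and blots answer it.

The zero comes from unrescued cells, and any control with activity that its test samples lack will depress their scores. In EZH2 single knockouts, EZH1 protein rises, then drops upon rescue with either working or dead EZH2. It probably supplies extra methylation to the empty-vector arm, which is why such experiments need a catalytically dead rescue as zero.

That requires an EZH1 gene, and this clone has none. There is no paralog to take over the vacated complex, and none for a rescue to displace. Another reference line would buy no protection against this bias. Start now, and score each replicate as 100 × (variant − empty vector)/(wild type − empty vector).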